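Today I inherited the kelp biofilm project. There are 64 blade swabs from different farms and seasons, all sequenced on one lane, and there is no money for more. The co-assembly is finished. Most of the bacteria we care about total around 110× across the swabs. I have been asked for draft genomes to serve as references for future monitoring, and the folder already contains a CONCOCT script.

Dividing 110 by 64 gives me under 2× per swab. That makes me wary of the script, since logging tiny coverages after adding pseudocounts can scatter contigs from one genome. Merging all the swabs would lose the contrasts I need. I cannot buy depth, so I will model the counts as multinomial.

I need x_ij, the read count for contig i in swab j, dropping contigs under 1 kb. I will initialize K groups hierarchically, by cosine distance, from the 20% with the most reads. Then I will cycle through normalized updates until they settle: memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space, weights π_k ∝ Σ_i q_ik, and swab shares a_kj ∝ Σ_i q_ik x_ij. Every contig joins its likeliest group. With N contigs and likelihood L, I will pick K by the smallest −2 log L + 65K log N.

I expect only partial strain separation. The case for this approach is mostly simulated and not unanimous, so I will also run the script and compare single-copy gene results.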